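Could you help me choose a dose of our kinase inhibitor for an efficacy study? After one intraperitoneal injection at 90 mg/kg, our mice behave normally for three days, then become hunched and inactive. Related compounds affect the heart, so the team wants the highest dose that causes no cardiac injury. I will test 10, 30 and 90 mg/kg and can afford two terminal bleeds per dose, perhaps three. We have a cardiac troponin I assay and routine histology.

The usual schedule is one bleed at peak exposure and another when the mice sicken, but it could pass a damaging dose as safe. Injury may not have begun at the first bleed. By the second, troponin may have risen and cleared, although the heart is still damaged.

Bleed your groups at about 24 and 48 hours instead, while they look well. Put the third group, if you get it, at 6–8 hours. You need both main times because labs disagree on whether troponin subsides after 36 hours or remains high at 48. The evidence is narrow, so run your top dose first to check these times for your inhibitor.

Compare every group with vehicle controls bled identically at the same hour, preferably without cardiac puncture. Fix some heart in glutaraldehyde for electron microscopy. Routine sections can look normal despite injury, so they cannot rescue a mistimed bleed.

Carry forward the highest tolerated dose with no troponin rise or ultrastructural damage, and state that this finding covers only the times sampled.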